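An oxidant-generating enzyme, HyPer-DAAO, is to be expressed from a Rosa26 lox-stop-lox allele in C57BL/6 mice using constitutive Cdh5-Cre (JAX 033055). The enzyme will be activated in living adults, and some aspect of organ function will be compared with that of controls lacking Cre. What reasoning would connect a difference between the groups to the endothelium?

A phenotype can originate wherever the stop cassette is removed. With this driver, that means endothelium plus nearly every lumbar dorsal root ganglion (DRG) and nodose neuron. Controls lack expression in both, so the comparison confounds them.

Separating them requires vascular expression without neuronal expression. Tie2-Cre (JAX 008863) provides arterial expression with none detectable in DRG neurons. Its nodose sparing is unproven, so stain that ganglion for organs with vagal sensory input. Whenever sensory neurons could affect the outcome, repeat with Tie2-Cre and the same allele before crediting endothelium.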